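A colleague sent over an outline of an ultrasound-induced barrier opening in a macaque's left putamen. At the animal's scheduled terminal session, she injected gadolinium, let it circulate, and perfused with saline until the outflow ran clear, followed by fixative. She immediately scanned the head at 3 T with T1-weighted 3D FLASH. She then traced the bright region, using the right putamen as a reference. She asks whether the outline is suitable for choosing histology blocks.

Yes, her approach suits this specimen. FLASH becomes misleading when gadolinium is still in the bloodstream, because bright vessels can be traced as leakage. In a living animal, that is a reason to use T1-SPACE, a 3D variable-flip-angle turbo spin echo that suppresses flowing blood. Here, the saline flushed the blood and its gadolinium out before imaging, and nothing was flowing during the scan. Blood suppression would have nothing to act on. FLASH already provides the fairly flat background she needs, so she should finish in the ordinary way.

1. Inspect the volume for coil shading and trapped air. Correct any smooth intensity gradient so that the hemispheres can be compared fairly.
2. Register the image to the animal's planning anatomy, checking alignment around the putamen, since the ventricles can change shape after death.
3. Mirror the target region onto the untreated hemisphere and record the mean and standard deviation of its signal.
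4. Review the tracing against that reference, applying one stated threshold or display window throughout.
5. Follow the full beam path in all three planes. The skull can split the focus, so separate patches may lie outside the main one. Leave out the choroid plexus, which takes up contrast normally.
6. Multiply the number of outlined voxels by the voxel volume, and report the times of sonication, injection, perfusion and imaging.
7. Select blocks covering the center and edges of the outline, with matching blocks from the right side.

The outline represents gadolinium retained at the time of imaging and does not measure permeability. The agent can diffuse or wash out after death, so scanning promptly was sensible. Results with single-scan outlines vary among labs, and she should check hers against the sections, for example by staining for leaked albumin. She can go ahead with the scan she has.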